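Does your control lack only what its label says? In the yeast complex that recognises replication origins, a mutation used to stop ATP hydrolysis also weakens DNA binding under stringent conditions. Hydrolysis then looks more necessary than it is.

Likewise, immunologists deplete Sec22b to interrupt one delivery route inside dendritic cells. A separate set of endosomes needed for antigen presentation can nearly vanish too, possibly through misrouting. The mechanisms differ, but both tools can cause two losses that get reported as one.

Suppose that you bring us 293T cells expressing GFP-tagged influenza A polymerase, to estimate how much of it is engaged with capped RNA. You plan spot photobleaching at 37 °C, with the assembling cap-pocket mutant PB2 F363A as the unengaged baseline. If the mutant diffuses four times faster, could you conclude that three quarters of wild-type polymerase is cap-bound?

We would advise against it. Like the yeast mutant, your baseline carries a second defect: it keeps under a fifth of normal RNA polymerase II (Pol II) association. That contact, like the endosomes, escapes routine checks. Release from a slow partner probably supplies some of the speed, so your calculation risks overstating the cap-bound share.

Before booking, purify wild-type and mutant complexes through tagged PB1. Blot for the other subunits and endogenous serine-5-phosphorylated Pol II, and choose a mutant with normal Pol II per complex. F404A retains this association and has wild-type mobility, but laboratories differ on whether it loses cap-dependent activity. Measure cap binding directly and run a cap-dependent reporter with your own construct. Only if both are lost should you read normal recovery as evidence that caps contribute little to retention.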